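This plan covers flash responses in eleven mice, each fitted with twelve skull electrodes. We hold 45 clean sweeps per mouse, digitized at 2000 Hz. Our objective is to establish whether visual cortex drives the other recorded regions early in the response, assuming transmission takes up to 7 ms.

Each sweep will receive its own General Linear Kalman Filter fit, with 14 lags and both adaptation constants at 0.02. Squared partial directed coherence will be computed per sweep and then averaged, which damps spurious connections, although peaks will lag. A joint fit with these settings can overfit and conceal the driver unless the data are downsampled or the constants greatly reduced. Goodness of fit would not expose that error. Since support for these values is narrow, we will check that the leading source persists under neighboring settings.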